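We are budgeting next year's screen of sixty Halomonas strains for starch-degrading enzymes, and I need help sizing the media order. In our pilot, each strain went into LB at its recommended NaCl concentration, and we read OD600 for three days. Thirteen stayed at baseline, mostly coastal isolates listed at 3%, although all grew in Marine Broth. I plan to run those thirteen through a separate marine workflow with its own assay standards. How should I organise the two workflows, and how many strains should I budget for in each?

Settle the split before ordering, because your marine group will probably shrink to a handful. Recommended salt levels belong to the medium they were established in, and Halomonas often wants more in LB. Expect roughly three in four low-salt failures to grow once NaCl is raised to 8%.

1. Make your default medium from 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, including for the coastal isolates. If your premix supplies 10 g NaCl, add 70 g. This change matters most.
2. Prepare a fallback containing 20 g total NaCl per litre. Put all sixty strains through both, since close relatives can behave differently.
3. Assign each strain to 28 °C or 37 °C, whichever is nearer its recommended or isolation temperature.
4. Preculture in each test medium, with the original medium as a viability control. Give frozen stocks 14 days, as three days may miss slow starters.
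5. Start replicate curves at OD600 0.05, with separate blanks for every medium and salt level. Read to stationary phase, usually two to six days.
6. Fit ln(OD600) against time over at least two hours of exponential growth. The slope is the growth rate. Choose each strain's salt level from both that rate and its maximum OD600.
7. Subculture every recovered strain in the same medium, and record the base and NaCl concentration together.

Budget Marine Broth for strains that fail at the recommended level, 2% and 8%. Also check that the others reach enough density for your enzyme assay, because many grow more slowly or thinly in LB than in their recommended medium. These two salt levels are starting points. Intermediate levels or magnesium might work too, but the evidence is thin, so try them on any important holdout before budgeting around them.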